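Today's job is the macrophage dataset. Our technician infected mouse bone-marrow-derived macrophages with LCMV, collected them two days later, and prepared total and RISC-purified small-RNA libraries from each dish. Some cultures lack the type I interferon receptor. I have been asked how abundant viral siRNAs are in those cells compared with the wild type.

I can't trust size alone here. LCMV produces plentiful 5′-end RNAs with an untemplated G, seemingly without much help from Dicer. They center on 20 nt, but the 21-nt versions would pass as siRNAs, even in the RISC fraction. Cultures with more virus might simply contain more of them.

To see them, I'll map locally against mouse and complete viral segments, keep each multimapper once, and count up to three soft-clipped bases toward length. After checking whether the reference includes the G, I'll mark reads that begin with it at any of the four termini. In reverse-strand records, that means a final C. Everything else at the ends stays in, because likely Dicer products gather there.

Then I'll divide unmarked 21–23-nt viral reads from both strands by host miRNA reads and multiply by a million. I don't know how large the distortion is in macrophages, so I'll also calculate it with the marked 21–23-mers. Before writing "siRNA," I want a peak near 22 nt on both strands and terminal phasing that isn't driven by one sequence.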